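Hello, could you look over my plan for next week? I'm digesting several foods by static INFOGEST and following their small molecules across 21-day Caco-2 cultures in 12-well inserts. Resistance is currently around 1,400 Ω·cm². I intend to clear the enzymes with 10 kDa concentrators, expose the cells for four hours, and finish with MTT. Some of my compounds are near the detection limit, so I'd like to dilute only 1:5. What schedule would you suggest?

Start by replacing the concentrators with 3 kDa ones. Material passing a 10 kDa membrane can open the barrier even at 1:10, boosting apparent uptake while MTT stays reassuring.

On day one, digest your foods plus a water blank. At 4°C, clarify for 10 minutes at 4,500 × g and ultrafilter for 60 minutes at 4,000 × g. Follow with 0.22 µm filtration and freeze at −80°C. Compare analyte levels before and after ultrafiltration, as larger peptides, protein-bound minerals, and micelle-borne compounds can be lost.

On day two, pilot everything on washed cells at 1:10 and 1:5 in serum-free, phenol red-free DMEM, beside medium-only wells. Take resistance readings immediately before and after the four hours. Each treated well's after/before ratio must be at least 80% of the control ratio, with viability also at least 80% of control.

Then run transport only at passing dilutions. Expect 1:10 to work generally and 1:5 only for some foods, and dilute further if needed. This doesn't hold in every lab, so don't skip day two.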